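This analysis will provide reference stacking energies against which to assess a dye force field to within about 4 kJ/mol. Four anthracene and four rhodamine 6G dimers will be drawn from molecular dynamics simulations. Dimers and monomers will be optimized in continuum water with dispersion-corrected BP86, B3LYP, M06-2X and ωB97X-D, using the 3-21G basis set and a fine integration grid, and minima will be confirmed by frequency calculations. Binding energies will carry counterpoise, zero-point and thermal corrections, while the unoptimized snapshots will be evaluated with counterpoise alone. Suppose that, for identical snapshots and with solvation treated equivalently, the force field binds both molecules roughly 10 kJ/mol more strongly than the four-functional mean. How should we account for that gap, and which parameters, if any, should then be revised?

The gap can be assigned to the force field only if the reference is accurate to better than about 4 kJ/mol. The main threat is 3-21G, a small split-valence basis with no polarization or diffuse functions on these atoms. It describes polarizability and the outer π density poorly, distorting electrostatics, induction and exchange repulsion at stacking distances. The dispersion corrections were generally fitted with much larger bases and do not repair these defects.

Counterpoise removes the artificial attraction from borrowed basis functions, but cannot supply missing flexibility. The corrected energies are therefore likely to underbind. For aromatic surfaces this large, an error of roughly 5–15 kJ/mol is plausible, exceeding the tolerance and potentially covering the whole gap. All four functionals share the basis, so averaging does not remove it. Fine grids and frequency checks do not test it either.

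Mismatched thermal corrections could also produce an offset, but the identical-snapshot comparison excludes them, and solvation is stated to be equivalent.

No parameters should yet be revised, because the gap is likely to come substantially from the reference. The same snapshots should be recomputed with counterpoise in def2-TZVP or preferably def2-TZVPD, checking a subset at quadruple-zeta level and one or two anthracene dimers against basis-extrapolated DLPNO-CCSD(T). Optimized structures should also be revisited, since superposition error tends to compress the stacks. Only this recalculation can establish how much discrepancy remains. If more than 4 kJ/mol persists for both molecules, aromatic carbon Lennard-Jones terms are the first candidates, whereas a residual confined to rhodamine would point toward its charges or substituent parameters.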